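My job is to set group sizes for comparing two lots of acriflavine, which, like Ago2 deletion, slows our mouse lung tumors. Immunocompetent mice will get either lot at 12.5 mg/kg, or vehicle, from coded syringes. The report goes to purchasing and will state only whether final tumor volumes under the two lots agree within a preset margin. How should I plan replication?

Caliper readings invite observer bias, but the coding takes care of that.

I do notice a body-wide drug mentioned alongside a deletion restricted to cancer cells. A drug also reaches host cells, so equal growth can conceal unequal mechanisms. Acriflavine can halve tumor leukocytes and work without T and B cells, while Ago2 deletion can triple leukocytes and depend on adaptive immunity. Labs disagree on this, and anyone claiming an immune mechanism should check it locally.

To mislead me, though, that difference needs an inference from size to mechanism, and this report makes none. Leukocytes may well fall with either lot, but whatever that does to growth is already included in the volumes I'm comparing.

I'll do an ordinary equivalence power calculation, using the variance of log volume and our margin, with the mouse as the unit. Then I'll randomize across cages and run the three arms as planned.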